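If a polymer disappears from water, has something eaten it? A standard sewage sludge test assumes so, and scores all lost dissolved carbon as biodegradation. Yet the microbes' oxygen consumption can tell a much smaller story, probably because fragments settle onto sludge and glass without being metabolised.

The general difficulty is that a sum doesn't tell you who contributed to it. Keep that in mind as we change benches.

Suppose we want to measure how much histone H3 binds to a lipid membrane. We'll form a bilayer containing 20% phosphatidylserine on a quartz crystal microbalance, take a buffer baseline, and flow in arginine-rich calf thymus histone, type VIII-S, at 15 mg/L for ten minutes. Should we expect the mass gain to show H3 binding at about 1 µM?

Notice that we weigh twice, once at the balance and once on the crystal, and neither instrument recognises molecules. Give an indiscriminate reading to one contributor and you award it everyone else's share. Our mass gain is like the vanished carbon, bound H3 is the portion really eaten, and any other bound histones are the portion that went elsewhere. So our H3 concentration will be overstated, and I suspect our H3 binding will be too. We'd have to analyse the bound protein to know.

Now here is something you couldn't deduce. Despite its reputation as H3, type VIII-S comes out by LC-MS/MS as mostly H4 and H2 variants, with H3 a small part. We don't know how much lots differ, so check yours by LC-MS/MS, backed by a gel or immunoblot with purified standards. Call this experiment mixed core histones at 15 mg/L. To see what 1 µM H3 does, flow in recombinant H3 at 15.3 mg/L.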